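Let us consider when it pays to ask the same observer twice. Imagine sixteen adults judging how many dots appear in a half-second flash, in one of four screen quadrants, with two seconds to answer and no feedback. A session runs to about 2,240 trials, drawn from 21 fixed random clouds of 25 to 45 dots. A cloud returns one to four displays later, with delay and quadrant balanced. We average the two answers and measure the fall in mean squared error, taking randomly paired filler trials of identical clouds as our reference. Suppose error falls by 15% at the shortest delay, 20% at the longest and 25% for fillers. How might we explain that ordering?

Picture what your observer experiences. A cloud flashes too briefly to count, a number is due within two seconds, and another cloud follows, for well over an hour. Without feedback, their sense of what 35 dots looks like leans on recent displays and answers, and wanders with attention and fatigue. One display later they are in nearly the same state. Four displays later it has partly changed, and on a randomly chosen filler trial it may be quite different.

Averaging cancels only the error that two answers don't share. With equally accurate answers, the fractional fall in mean squared error is half the unshared fraction, so independent, unbiased errors would give 50%. Your 15%, 20% and 25% imply that about 70%, 60% and 50% is shared. The fillers retain stable biases, such as habitual underestimation or a particular cloud looking sparse, while close pairs also share a passing state.

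Could observers instead be recognising clouds and repeating their answers? Each appears roughly 107 times, so it is worth considering. However, reducing the benefit from 25% to 15% by copying alone would require it on roughly 40% of the shortest-delay repeats. These are similar-looking random clouds, briefly shown in varying quadrants to someone attending to number, so recognition on that scale is unlikely. Long-term familiarity also applies equally to the fillers.

I would explain the ordering as positively correlated errors whose correlation fades with separation, through carry-over from recent judgements and slowly drifting calibration. A second answer is worth more the longer you wait, but four displays are not enough to reach the filler benefit, and persistent bias holds even that to 25%. Asking twice pays at every delay here, and pays most when the answers are well separated.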